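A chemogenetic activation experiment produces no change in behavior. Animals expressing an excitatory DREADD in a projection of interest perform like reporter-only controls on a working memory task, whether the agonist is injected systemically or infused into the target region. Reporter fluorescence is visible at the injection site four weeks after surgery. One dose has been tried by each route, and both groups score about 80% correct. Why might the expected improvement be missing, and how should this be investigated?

My best bet is that the pathway isn't being activated enough, since fluorescence at the injection site doesn't demonstrate functional receptors. I'd consider these causes in order:

- Expression or dosing may be inadequate. Stain for the receptor's tag in terminals, verify cannula placements and allow six to eight weeks for long projections. Try fresh agonist in both groups, such as CNO at 1 and 3 mg/kg 30 minutes before testing, or deschloroclozapine at 0.1 mg/kg.
- The task may hide improvement, because 80% can be a practical ceiling. Interleave longer delays that bring controls to 65 to 70%, and compare vehicle and agonist within animals.
- Extra activity may not help. Working memory often has an optimal activity level and depends on timing that DREADDs can't supply, so include a lower dose too.

The quickest way to separate these is to give agonist to a few animals from each group and stain for Fos about two hours later. No increase in labeled cells points to expression or dosing, whereas a clear increase justifies the harder task. Local infusion needs its own check, because Fos doesn't measure release, and hM3Dq at terminals can even reduce it. That may not hold in your pathway, so co-express ChR2 and test whether agonist raises or lowers light-evoked currents in target slices.

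If verified activation still does nothing, try inhibition to test whether the pathway is needed, or optogenetic stimulation restricted to the sample, delay or choice period.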